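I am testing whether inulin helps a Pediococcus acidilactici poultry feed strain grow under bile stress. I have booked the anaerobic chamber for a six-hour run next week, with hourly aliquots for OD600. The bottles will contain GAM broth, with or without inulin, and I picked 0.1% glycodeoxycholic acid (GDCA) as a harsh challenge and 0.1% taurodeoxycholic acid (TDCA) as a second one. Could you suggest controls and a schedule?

Your harsh challenge needs adjusting before you prepare the bottles. GAM cultures can stiffen progressively at 0.1% GDCA until aliquots cannot be drawn, and uneven sampling could be mistaken for an inulin effect. Use 0.05% GDCA. TDCA can be followed at 0.1% despite its close chemical kinship.

This week, hold every formulation at assay temperature for six hours, both sterile and inoculated. Tip and pipette each one hourly. The warning rests on little evidence, and your organism or the inulin could change the outcome. Wherever flow slows, cut the bile concentration in both the inulin and plain bottles, then recheck.

Next week, run the confirmed doses with matching sterile blanks and bile-free cultures, both with and without inulin. After subtracting blanks, divide each treated OD600 by its corresponding control and multiply by 100. A consistently higher percentage with inulin supports better relative growth. Reject readings from any bottle that thickens.

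Should you need GDCA at 0.1% or above, find the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% with five days of anaerobic incubation.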